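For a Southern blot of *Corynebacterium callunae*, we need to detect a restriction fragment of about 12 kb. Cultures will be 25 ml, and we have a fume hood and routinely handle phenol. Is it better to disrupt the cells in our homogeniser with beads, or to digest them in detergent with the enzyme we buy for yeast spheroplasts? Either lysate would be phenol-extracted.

Leftover detergent and protein inhibiting the digest is the usual concern, but your phenol extraction, followed by precipitation and washing, should deal with that.

Look instead at the apparent mismatch between enzyme and organism. It would rule out a pure enzyme, but commercial lytic products often contain companion activities that need no such match.

Zymolyase, the common spheroplasting reagent, includes protease. This is possibly why it helps detergents liberate about 20 kb DNA from *C. glutamicum*, a species with no yeast glucan that withstands detergents alone. Physical lysis there leaves 2–8 kb fragments. Similar shearing would erase your band, and you might think that the locus was missing.

Test the digestion, bearing in mind that it is supported by only one isolate of a sister species. Add 30 units of Zymolyase 100T to a pellet in 2 ml of 2% SDS, 2% Triton X-100, 2% Tween-80, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A. Incubate for 30 minutes at 50°C and 3 hours at 37°C, beside a no-enzyme control. Extract by inversion, and make sure that the uncut DNA runs well above 12 kb before blotting.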